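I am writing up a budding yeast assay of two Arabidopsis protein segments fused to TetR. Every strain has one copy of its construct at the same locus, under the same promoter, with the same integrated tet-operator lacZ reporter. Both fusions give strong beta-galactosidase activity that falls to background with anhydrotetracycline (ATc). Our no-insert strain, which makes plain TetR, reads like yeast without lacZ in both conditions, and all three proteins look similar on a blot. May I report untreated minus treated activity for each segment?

The signal that ATc removes reflects everything the DNA-bound protein was doing, including any transcription driven by TetR itself. That inflates a domain's apparent activity wherever TetR alone turns on the reporter, as can happen in Plasmodium berghei. Your no-insert strain settles the matter for this assay. It matches the fusions in copy number, locus and protein level, and it sits at background. The activity you lose with ATc can therefore be credited to the segments, and your subtraction is sound.

Go ahead with the strains you have. Normalize each reading to cell density and reaction time, using cultures harvested at the same growth phase and readings within the linear range. Subtract the treated value from the untreated value within each independent experiment, then report the mean difference and its confidence interval for each segment. Put the no-insert strain in the same figure so that readers can see the fusions exceed it. State the conclusion for yeast, since activity in Arabidopsis would need its own test.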